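A factor that works through a neighbouring cell's signal will seem unimportant once that neighbour is removed. Pigment cells in skin, for example, receive the hormone αMSH from keratinocytes. In monoculture, an extract that amplifies this signal can leave pigmentation genes unmoved. The positive control still works, since it brings its own signal, but revealing the extract's activity takes a trace of hormone or co-culture.

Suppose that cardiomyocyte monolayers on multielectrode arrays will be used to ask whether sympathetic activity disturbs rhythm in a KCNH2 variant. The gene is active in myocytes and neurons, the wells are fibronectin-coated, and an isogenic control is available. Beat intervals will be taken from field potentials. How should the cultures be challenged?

These cells have also been separated from a signalling partner, so effects arising through it will be missed. The monolayer corresponds to the pigment cells, and sympathetic neurons to the keratinocytes. Acceleration with isoprenaline, like the positive control, could lend false confidence to a negative result.

Supplying the signal from a bottle may not suffice here, however, because KCNH2 variants can make the neurons themselves hyperactive. In muscle rings, isoprenaline reduces variability, whereas neuronal activation increases it despite propranolol. In monolayers this remains a suspicion.

To test it, grow variant-carrying sympathetic organoids onto the muscle, and verify coupling through nicotine-induced acceleration in control co-cultures. Include neuron-free wells to detect direct nicotine effects. Start from the ring conditions, 30 µM nicotine under 100 nM atropine, and analyse the first 30 seconds.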